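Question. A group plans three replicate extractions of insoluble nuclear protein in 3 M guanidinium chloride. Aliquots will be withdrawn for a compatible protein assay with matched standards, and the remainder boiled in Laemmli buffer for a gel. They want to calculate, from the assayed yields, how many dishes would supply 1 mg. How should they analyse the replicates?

Model answer. The plan combines a solvent and a detergent that precipitate together, which can mislead anyone judging a sample by what happens afterwards. Guanidinium and dodecyl sulfate will form a deposit in these wells. Readable lanes are still attainable, by pausing an 80 V run after the dye enters to flush out the precipitate and renew the buffer.

To affect the yield estimate, however, precipitation would have to occur in the material being measured. The assay aliquots are taken before any SDS is added, so nothing on the gel can change their values.

The usual analysis stands. Multiply each concentration by its total extract volume, divide by the number of dishes, and report the mean and spread. Divide 1 mg by the mean yield per dish and round up, allowing for variation between replicates.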